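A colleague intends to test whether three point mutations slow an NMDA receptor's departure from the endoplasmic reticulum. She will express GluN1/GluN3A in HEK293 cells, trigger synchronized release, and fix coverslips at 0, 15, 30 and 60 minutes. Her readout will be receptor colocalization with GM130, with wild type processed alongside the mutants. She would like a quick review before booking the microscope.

The concern with such a plan applies to GluN1/GluN2A, which can reach the HEK293 surface within about an hour without visibly collecting in the Golgi. For that receptor, colocalization misses export and surface staining is the default.

Her receptor contains GluN3A, however, and accumulates in the Golgi about half an hour after release, so colocalization does report its export. Trafficking results vary between labs, and she should confirm the rise on the wild-type coverslips she already plans to collect. The design is sound, and she should book the microscope.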